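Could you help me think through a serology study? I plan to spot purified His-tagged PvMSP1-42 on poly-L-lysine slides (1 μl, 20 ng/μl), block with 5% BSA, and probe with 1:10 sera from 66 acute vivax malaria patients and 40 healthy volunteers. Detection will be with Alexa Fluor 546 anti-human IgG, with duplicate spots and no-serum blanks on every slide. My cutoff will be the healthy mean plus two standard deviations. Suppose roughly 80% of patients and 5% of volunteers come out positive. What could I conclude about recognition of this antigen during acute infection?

The 1:10 dilution stands out, because serum that concentrated can leave nonspecific IgG on a poly-L-lysine surface, and no-serum blanks will not reveal it. However, your healthy sera are tested at the same dilution, so ordinary background is built into the cutoff. Acute malaria can raise total IgG and nudge a few borderline samples over, but that is an unlikely explanation for four in five patients scoring positive against a purified, strongly immunogenic merozoite protein.

You could conclude that PvMSP1-42 is recognised by IgG in most patients with acute vivax malaria. About 53 of 66 would be positive, with a 95% confidence interval of roughly 69–89%, against 2 of 40 volunteers. Those two are unremarkable, since a mean plus two standard deviations normally leaves a few percent of negatives above the line.

That corresponds to about 80% sensitivity and 95% specificity relative to these healthy controls. The negative patients may have been sampled before their IgG rose, and the positives may include both new responses and boosted ones from earlier infections.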